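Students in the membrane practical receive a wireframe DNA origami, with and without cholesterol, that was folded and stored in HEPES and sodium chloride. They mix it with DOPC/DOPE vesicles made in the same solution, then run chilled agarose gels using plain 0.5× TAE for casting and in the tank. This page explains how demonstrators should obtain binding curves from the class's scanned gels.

1. Analyze the scans in the ordinary way. False anchoring signals arise when magnesium in a sample or gel bridges origami to lipids, but this practical uses none from folding onward, so no washing or rerun is needed.
2. Plot 1 − I/I₀ against lipid concentration, dividing each free-band intensity, I, by the lipid-free value, I₀. The missing signal represents bound origami.
3. Confirm that bands are sharp and the cholesterol-free version is unshifted by vesicles. Laboratories report mixed success with sodium-only conditions, so each class should check its own lanes.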